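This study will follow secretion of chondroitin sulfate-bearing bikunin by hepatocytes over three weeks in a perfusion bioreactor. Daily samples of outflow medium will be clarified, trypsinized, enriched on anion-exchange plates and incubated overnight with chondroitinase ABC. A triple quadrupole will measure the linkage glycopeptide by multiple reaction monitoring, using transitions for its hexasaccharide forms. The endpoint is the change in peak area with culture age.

Nucleic acids from medium accompany glycosaminoglycans through anion exchange and can inhibit chondroitinase until octasaccharides become the main remnant. Hexasaccharide transitions would not record them, so increasing cell death could look like declining secretion.

Every desalted eluate will therefore receive benzonase (two hours, 37 °C) in 50 mM Tris-HCl, pH 8.0, 2 mM MgCl2 and 1 mM CaCl2. Heat inactivation and ultrafiltration will follow, ahead of the lyase.

Because unmonitored forms cannot be recovered afterward, we will survey early and late samples by full-scan MS/MS before fixing transitions. Candidate additions to the peptide will be 993.2809 + 379.1115n + 79.9568s Da, with zero to four extra disaccharides (n), variable sulfation (s) and optional sialic acid (291.0954 Da). The final assay will retain hexasaccharides, octasaccharides and any longer verified forms.

Support for this effect is limited, and its size in reactor medium is unknown. Paired aliquots with and without nuclease will test it, with each remnant size summed over charge states, adducts and sulfate losses. Trends will be interpreted only where digestion is comparably complete.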